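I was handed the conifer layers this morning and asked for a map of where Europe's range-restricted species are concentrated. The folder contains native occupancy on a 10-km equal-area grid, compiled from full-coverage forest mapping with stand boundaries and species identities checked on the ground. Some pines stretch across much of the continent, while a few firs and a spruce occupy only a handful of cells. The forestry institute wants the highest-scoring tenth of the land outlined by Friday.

The ordinary score is the sum of 1/A over the species in a cell, with A the range area. The smallest ranges will dominate it, so I need to decide whether I believe them.

I would not if they were circles drawn around stray specimens of a seldom-collected group. Then a tiny area would often mean that nobody had looked elsewhere, and the peaks would follow collectors. That calls for heavy damping, beginning around 1/(A + 60,000 km²) and tuned by comparing maps.

These layers, though, come from complete forest mapping with ground checks. A fir confined to a few cells really is confined to them. Adding 60,000 would make a tree occupying 200 km² almost equal to one occupying 10,000 km², and I would lose the very contrast the institute wants. I will use plain 1/A.

1. I will reconcile synonyms so that no tree is counted twice, and confirm that plantations are excluded.

2. I will calculate A as occupied cells times 100 km². For species extending beyond Europe, I will include the rest of the native range, so that the map edge does not make them look restricted.

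3. I will give each species its weight of 1/A and add the weights within every cell.

4. I will rank the cells and outline the best until they cover 10% of the land, noting how I handle ties.

5. I will list the species contributing most to each center, which will help readers and expose any processing mistakes.

If a single mountain lights up because it holds the only stands of a fir, it stays on the map. The methods note needs only the source of the ranges, the grid, the weight and the threshold.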